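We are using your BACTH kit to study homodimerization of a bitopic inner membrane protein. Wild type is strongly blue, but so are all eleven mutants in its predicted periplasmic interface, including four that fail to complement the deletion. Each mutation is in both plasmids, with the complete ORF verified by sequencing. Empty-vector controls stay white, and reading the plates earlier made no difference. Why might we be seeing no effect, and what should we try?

Most likely, the full-length fusions stay together even when the periplasmic interface is disrupted, so retest your mutations in the periplasmic domain alone, expressed in the cytoplasm. The anchor may self-associate, concentrate the fusions in the membrane or let native partners bridge them. Overexpression adds to this, because the fusions are multicopy and cAMP stimulates their own expression. X-gal plates can therefore look equally blue across quite different affinities, even when read early.

Remove the tail and transmembrane segment, keep the whole periplasmic region, and add no signal peptide. Put T18 and T25 where the anchor was. Check that wild type is strongly positive against empty vectors, then test the mutations in both plasmids, starting with the four noncomplementers. Immunoblot the new fusions so that instability isn't mistaken for lost binding. This won't suit every protein, particularly if the helix drives association or folding needs periplasmic disulfides or cofactors.

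While cloning, measure beta-galactosidase in liquid cultures of full-length wild type and the four noncomplementing mutants. Grow three or four colonies each at 30 °C with 0, 0.05 and 0.5 mM IPTG. Include your wild type paired with an unrelated bitopic membrane protein, since soluble empty-vector fragments don't control for membrane crowding. If the mutants separate from wild type, the plates were saturated and you can use that condition for all eleven. If the unrelated partner is also strongly positive, the signal is largely nonspecific, so move the T18 fusion to a lower-copy vector.

If the isolated domain is unsuitable, make one construct containing only the cytoplasmic tail and transmembrane segment, and another with the full protein's helix replaced by one that doesn't self-associate, keeping the topology. If the truncation stays blue, the anchor is sufficient. Retest your mutations in the swapped version, provided it still gives a signal, or in a background with the native helix contact weakened.

If E. coli has its own copy of the protein or its partners, deleting the relevant gene from the reporter strain tests for bridging, provided it is nonessential.

Finally, the mutants may really still dimerize. Single substitutions are often too mild, so combine two or three, or introduce a charge at the centre of the interface. The four could also fail to complement through instability or loss of another function, so check their levels in the complementation strain. To confirm defects, or if BACTH still cannot separate them, place single cysteines at the predicted interface of the full-length protein and compare disulfide crosslinking at near-native expression, which reports on that particular contact.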